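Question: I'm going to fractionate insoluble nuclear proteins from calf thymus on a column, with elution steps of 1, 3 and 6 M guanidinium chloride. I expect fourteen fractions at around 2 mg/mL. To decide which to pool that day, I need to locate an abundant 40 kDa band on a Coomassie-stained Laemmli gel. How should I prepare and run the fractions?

Best answer: Your fractions contain varying amounts of something that precipitates the gel's detergent. Uneven salt makes adjacent lanes behave differently, but precipitation itself can be less destructive than it looks, provided enough analyte moves clear.

That is probably what happens when guanidinium meets dodecyl sulfate: enough coated protein enters the gel, and the solid stays in the well. Treating the two as wholly incompatible would delay your pooling for fourteen cleanups, while ignoring the salt differences could obscure your band.

You can get readable lanes directly by bringing every aliquot to about 3 M. To 20 µL of a 1 M fraction, add 8 µL of 8 M stock. To 20 µL of a 6 M fraction, add 20 µL of water. Remember these dilutions when comparing bands. Add a quarter volume of 5× Laemmli buffer, boil and load promptly. Begin at 80 V, and wait for both the precipitate and the dye's entry into the stacking gel. Then power down, flush the wells, give the gel compartment fresh running buffer and run to completion.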